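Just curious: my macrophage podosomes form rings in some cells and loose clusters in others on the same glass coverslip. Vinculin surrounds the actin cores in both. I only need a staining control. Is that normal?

Yes, that's normal. Macrophage podosomes rearrange within minutes, so a fixed coverslip catches both clusters and rings, often called rosettes. Actin cores surrounded by vinculin are the classic pattern, so your staining control has worked.

- Either arrangement will do, and a well-spread cell with separate cores usually shows the vinculin most clearly.
- Focus right at the glass, and keep the same settings for your experimental samples.
- If you haven't already, include a coverslip without primary antibody to check background.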